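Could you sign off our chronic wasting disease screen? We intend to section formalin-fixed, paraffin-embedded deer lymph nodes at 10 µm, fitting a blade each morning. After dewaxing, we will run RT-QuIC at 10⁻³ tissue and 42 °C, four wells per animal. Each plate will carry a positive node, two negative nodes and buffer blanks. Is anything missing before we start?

You would be trusting a high sample load on the word of very few negatives, after passing many specimens over one edge. Sporadic background often goes unseen in so few controls, and minute transfers count when the readout is amplification.

Both would inflate your number of infected deer, and buffer blanks never meet the blade or the tissue. In dewaxed brain, the chief hazard at 10⁻² to 10⁻³ is false signal rather than inhibition, though it varies between laboratories for unknown reasons. I can only suspect it in lymph node, so check before screening.

Change to a new blade before defacing every block, and again before collecting sections. Run dozens of identically prepared negative nodes and a range of positives from 10⁻² to 10⁻⁸. Whenever a negative or doubtful sample reacts, go back to the block with new blades, as a repeat may lose a chance reaction yet reproduce carry-over. After that, adopt the one dilution that best divides infected from uninfected animals. Start at 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate, but include early infections among your positives, since they may need heavier loading than this human brain value.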